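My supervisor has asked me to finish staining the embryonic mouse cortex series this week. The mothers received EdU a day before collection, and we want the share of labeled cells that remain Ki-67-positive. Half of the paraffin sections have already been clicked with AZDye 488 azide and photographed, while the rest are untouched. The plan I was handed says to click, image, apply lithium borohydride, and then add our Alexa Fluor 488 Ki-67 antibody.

That order would make newborn neurons look like cycling progenitors. Borohydride clears the antibody's dye, but the clicked EdU dye outlasts repeated treatments and would masquerade as Ki-67.

On the clicked slides, then, green is taken, and I need a far-red Ki-67 antibody. On the untouched ones, I can reverse the plan: photograph green Ki-67, bleach, verify a blank channel, and click at the end. Bleaching beforehand won't spoil that reaction.

The evidence doesn't say exactly how much EdU signal survives, so I'll also compare one clicked slide before and after bleaching at matched settings.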